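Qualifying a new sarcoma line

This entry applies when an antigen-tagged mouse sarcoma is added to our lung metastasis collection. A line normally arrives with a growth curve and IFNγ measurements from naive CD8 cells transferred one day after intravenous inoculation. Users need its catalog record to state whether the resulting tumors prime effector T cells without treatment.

1. Repeat the transfer a week after inoculation, because next-day IFNγ probably reflects injection debris.
2. Read CD69 at 24 hours and restimulated IFNγ at five days against tumor-free controls. Established lung melanomas can induce the first with little of the second.
3. Test nodes for tumor by PCR through harvest, but never exempt stable or noninvasive lines. Differentiation can fail without growth or spread.
4. Record normal CD69 with low IFNγ as probable incomplete differentiation. Findings elsewhere are inconsistent, so verify each sarcoma directly.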